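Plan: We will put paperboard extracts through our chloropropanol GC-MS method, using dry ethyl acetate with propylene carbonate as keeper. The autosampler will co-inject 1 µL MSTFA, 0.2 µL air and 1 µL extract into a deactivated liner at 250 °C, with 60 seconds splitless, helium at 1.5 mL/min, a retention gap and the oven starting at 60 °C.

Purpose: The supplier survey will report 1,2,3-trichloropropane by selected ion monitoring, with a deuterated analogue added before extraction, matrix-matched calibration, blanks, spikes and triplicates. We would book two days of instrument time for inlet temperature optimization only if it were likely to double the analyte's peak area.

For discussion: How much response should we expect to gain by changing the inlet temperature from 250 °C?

Our analyte has no hydroxyl group, so MSTFA has nothing to silylate on 1,2,3-trichloropropane. For the chloropropanols, inlet temperature helps drive the derivatization and can change the response a great deal, though results differ between labs on which temperature works best. Here it mainly affects evaporation and transfer, and a compound boiling near 157 °C should already evaporate readily at 250 °C. We would not expect much decomposition in a deactivated liner either.

The MSTFA still adds vapor, however. Together with the ethyl acetate, we estimate about 0.4 to 0.5 mL at ordinary head pressures, which should fit a standard splitless liner of about 0.9 mL. Sixty seconds at our flow sweeps that volume between one and a half and two times, so most of the analyte should reach the column. Doubling the area would require that we currently lose at least half, and that temperature alone could recover it. A hotter inlet would, if anything, bring us closer to backflash.

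Propylene carbonate boils near 242 °C, so it could linger in the liner or wet the retention gap and hold back some analyte. At keeper levels, we would expect that to affect peak shape more than area. Starting at 60 °C, below the boiling point of ethyl acetate, should help refocus the band, and inlet temperature has little control over what happens once it is there.

The more plausible trouble is in the chromatogram. MSTFA and its byproduct, N-methyltrifluoroacetamide, are volatile enough to elute in the same general region as trichloropropane, and we are injecting a whole microliter of reagent. Silyl compounds also commonly give ions at m/z 75 and 77, which we would be likely to monitor. The deuterated analogue can correct for transfer losses, but not for background on the analyte's own ions. Our planned blanks and spikes will show whether this happens, and changing the inlet temperature would be unlikely to cure it.

We should expect little or no gain, perhaps 10 to 20% at best. That figure is a judgment, but we can be quite confident that a doubling is out of reach. We will stay at 250 °C and leave the two days unbooked.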